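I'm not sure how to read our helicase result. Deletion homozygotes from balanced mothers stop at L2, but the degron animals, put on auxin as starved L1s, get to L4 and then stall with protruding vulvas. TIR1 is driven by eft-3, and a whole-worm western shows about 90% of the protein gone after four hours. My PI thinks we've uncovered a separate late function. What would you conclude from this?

I'd read this as partial loss of function. The deletion animals stop at L2 despite any maternal supply, so thorough depletion from L1 should stop them about as early. The remaining 10% could carry them further, and a whole-worm western can hide poorly depleted tissues. Protruding vulvas also often reflect earlier division defects.

Try degron over deletion on 4 mM auxin, starting in the mothers. Test IAA and K-NAA separately, with matched solvent controls, since arrest stage can differ between them and neither is always stronger. If arrest moves toward L2, dosage or timing explains the difference. If it moves on neither, check that a wild-type transgene rescues the deletion, since a linked mutation could cause the earlier arrest.

To test your PI's idea, start auxin in late L2 or L3, alongside TIR1-only controls. Vulval defects then would support a late requirement, though possibly for the same molecular job.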